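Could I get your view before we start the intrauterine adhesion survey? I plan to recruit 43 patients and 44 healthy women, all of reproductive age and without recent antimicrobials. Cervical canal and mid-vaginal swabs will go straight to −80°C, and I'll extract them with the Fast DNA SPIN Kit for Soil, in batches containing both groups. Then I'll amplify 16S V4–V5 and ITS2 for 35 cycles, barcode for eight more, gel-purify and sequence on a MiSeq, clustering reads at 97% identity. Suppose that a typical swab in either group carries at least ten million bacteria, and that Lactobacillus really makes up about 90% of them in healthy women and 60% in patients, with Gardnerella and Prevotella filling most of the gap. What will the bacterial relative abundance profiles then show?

Background DNA from swabs and reagents will be amplified along with the sample. Mixed batches give both groups the same background, although it only cancels if their bacterial loads are similar. Here both typically carry at least ten million bacteria, so even a generous rough allowance of ten thousand contaminating genomes contributes about 0.1%. Extra cycles amplify both sources together. Blanks matter for rare taxa and the much scarcer fungi, but contamination cannot plausibly create or hide a 30-point bacterial difference.

Unequal recovery of taxa also fails to cancel exactly, because the groups contain different mixtures. Bead beating limits lysis bias, and standard V4–V5 primers recover all three genera, but Lactobacillus has more 16S copies per genome than Gardnerella. As a rough illustration, a twofold bias towards Lactobacillus would turn 90% and 60% into 95% and 75%, while the reverse bias would give 82% and 43%. The contrast survives either way.

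The profiles should therefore show strong Lactobacillus dominance in healthy women and a clearly lower share in patients, with more Gardnerella and Prevotella. Group averages should broadly track 90% and 60%, perhaps reading somewhat high, with wide variation among individuals. Clustering at 97% is adequate for this genus-level comparison.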